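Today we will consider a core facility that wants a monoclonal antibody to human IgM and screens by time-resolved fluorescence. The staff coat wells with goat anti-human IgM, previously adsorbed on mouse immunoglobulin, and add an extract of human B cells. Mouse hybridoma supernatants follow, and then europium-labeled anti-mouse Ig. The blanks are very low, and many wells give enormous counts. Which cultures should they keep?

Ask what the europium actually reports. It tells us that mouse antibody stayed in the well. Perhaps that antibody bound the antigen, but perhaps the coat bound that antibody. Human and mouse μ chains resemble each other, and an adsorbent made largely of IgG does little to remove antibodies against them. Potentially every culture secreting IgM will therefore glow, however good your instrument is.

So you add a parallel plate with labeled protein G, which overlooks IgM. Protein G would also bind the goat IgG coat, so on that plate you must capture with F(ab')2 fragments. Keep cultures that score both ways and lose their signal when you omit the extract, then confirm them on purified antigen and cells. Isotype the other positives, because some may be weak IgGs, and judge any IgMs on directly coated antigen.

This warning rests on little direct evidence, and sera differ. You can settle it for your bottle by seeing whether an irrelevant mouse IgM gives coat-dependent counts without extract.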